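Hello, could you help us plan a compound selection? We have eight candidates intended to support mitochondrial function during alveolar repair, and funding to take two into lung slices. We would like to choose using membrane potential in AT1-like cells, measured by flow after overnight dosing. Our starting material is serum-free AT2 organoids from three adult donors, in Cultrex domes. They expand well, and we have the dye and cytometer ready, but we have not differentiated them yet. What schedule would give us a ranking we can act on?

Membrane potential falls in injured cells, so your ranking could reward compounds that merely help cells survive preparation. That makes the differentiation medium your first decision. Dropping Wnt activators and growth factors alongside LATS inhibition risks unhealthy adult organoids that barely dissociate, and you can induce AGER without doing so.

1. After ten days' growth, add a LATS inhibitor to your fully supplemented expansion medium. Begin with TRULI at 10 µM, replenish every two to three days, and harvest after seven, dosing on the final night.
2. Use TrypLE at 37°C until most cells are free, mixing and checking at four-minute intervals. It may take thirty minutes.
3. Wash cold, pellet, and warm the cells again before adding dye.
4. Score only live AGER-positive singlets, because AT2 cells will remain. Your winners will apply chiefly to transitional cells.

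Support for healthier cultures is observational and comes from heregulin-1 medium. Before spending compounds, tune dose and digestion on recovery per dome, compare AGER with intact organoids, and require clear depolarisation by an uncoupler in every donor.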